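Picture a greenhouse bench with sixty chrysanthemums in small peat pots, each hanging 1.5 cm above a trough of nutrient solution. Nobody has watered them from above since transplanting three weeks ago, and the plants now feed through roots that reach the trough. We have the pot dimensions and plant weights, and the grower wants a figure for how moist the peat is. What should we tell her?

Each pot's moisture arises from what its roots do in that gap. Until they cross, the peat dries, sometimes below 30% water by volume. Afterwards, as few as three wet roots clinging together can wick enough solution to hold it above 70%. So answering "dry" could put you 40 points out. Look underneath without lifting, since lifting creates bundles. Count pots with no connection, separate roots or a continuous wet bundle, and report moisture for each group. These figures rest on limited observations, so check them by oven drying samples.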